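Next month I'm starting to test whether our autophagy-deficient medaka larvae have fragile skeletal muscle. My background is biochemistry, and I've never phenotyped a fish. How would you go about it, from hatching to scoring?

I'd compare mutants and siblings by birefringence before and after a swimming challenge, then confirm with phalloidin. Fragile muscle often looks normal until it is loaded. Spend your first clutch practicing on wild types, and check your animal approval, since medaka feed soon after hatching.

Cross heterozygotes and raise embryos at 26 to 28 °C, expecting hatching at roughly 7 to 10 days. Collect hatchlings daily and test at a fixed age, say one day after hatching, because starvation as the yolk runs out could confound an autophagy phenotype. Aim for 15 to 20 larvae per genotype per condition across three clutches, remembering that only a quarter will be homozygous.

Anesthetize in about 0.02% buffered tricaine and lay each larva on its side between crossed polarizers on a stereoscope. Healthy muscle glows evenly, while damage leaves dark patches. Rotate each fish to maximum brightness and keep exposure fixed, since poor orientation mimics disease. After recovery, let half swim in about 1% methylcellulose for one to two hours, leave half in normal medium, then rinse and reimage. Pilot this first to find the hardest challenge that leaves wild types intact, and house larvae singly to track them.

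Euthanize, keep the heads for genotyping, and fix trunks in 4% paraformaldehyde overnight at 4 °C. Permeabilize in 2% Triton X-100 for two hours, stain overnight with far-red phalloidin to reduce interference from autofluorescent pigment cells, and image by confocal. Use wide-bore pipettes and coverslip spacers, because forceps and squashing tear fibers.

Score blind, counting how many of the same ten somites contain broken or detached fibers. Treat each fish as one observation and account for clutch. A larger rise after challenge in mutants indicates fragility, whereas uniformly dim muscle suggests smaller or disorganized fibers. If nothing differs, try Evans blue injection for membrane leaks, or older fish, since autophagy defects often accumulate slowly. Your LC3 and p62 blots can confirm the block at that age.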